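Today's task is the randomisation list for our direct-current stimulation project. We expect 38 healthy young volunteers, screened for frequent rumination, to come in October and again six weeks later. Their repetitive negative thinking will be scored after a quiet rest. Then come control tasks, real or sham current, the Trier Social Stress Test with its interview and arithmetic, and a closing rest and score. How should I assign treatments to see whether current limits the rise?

Ordinarily I'd balance the two treatment orders and stop there, but balancing can't restore a missing rise. Among healthy young ruminators on this schedule, reliable increases over the opening rest go from about 40% to practically none at the repeat, while felt stress still goes up.

I'll propose two arms with one test each. I'll keep the resting score and add another just before the interview, since a low closing score might reflect a fall that came before stress. From each baseline, I'll divide individual change by SD × √(2 × (1 − r)), using baseline standard deviation and scale reliability. Anything beyond ±1.96 counts as reliable, with rises and falls tallied apart.

My supervisor asks, "Can we count on that working? What if the scores stay flat?"

One exposure removes repetition altogether, but even then expect only a minority to rise reliably. The extra rating isn't guaranteed to uncover anything. If it alone shows a rise, we report both comparisons. If neither does under sham, we revise the induction before judging treatment. I'm drafting the two-arm list.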